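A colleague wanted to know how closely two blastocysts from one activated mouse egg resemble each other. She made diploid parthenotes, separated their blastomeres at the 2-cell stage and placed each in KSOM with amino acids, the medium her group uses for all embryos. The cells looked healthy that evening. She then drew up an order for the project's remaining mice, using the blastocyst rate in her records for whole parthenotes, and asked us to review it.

Hold the order. Separated parthenote blastomeres can largely fail in KSOM with amino acids even when it supports whole parthenotes and split fertilized embryos, so neither group predicts her yield. She should start with a commercial single-step human IVF medium, such as SAGE 1-Step, and compare at least two media on about 25 split parthenotes each, from shared activation batches. She should then size the order from a lower confidence bound on the fraction of pairs giving two blastocysts. The evidence comes from one laboratory, which makes her own pilot essential.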